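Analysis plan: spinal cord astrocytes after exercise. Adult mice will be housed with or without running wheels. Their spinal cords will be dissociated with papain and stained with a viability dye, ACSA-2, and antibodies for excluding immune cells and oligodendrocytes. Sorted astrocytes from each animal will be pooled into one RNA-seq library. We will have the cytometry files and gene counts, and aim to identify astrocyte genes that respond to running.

Collection will be restricted to ACSA-2-high cells. In adult mouse whole brain, adding intermediate events raises neuronal and endothelial markers, even among live singlets negative for CD45, CD11b and O1. Those exclusions target other lineages, and the loss of neurons during digestion does not guarantee the absence of their RNA. The evidence is limited and does not cover spinal cord, so we will check our own tissue.

After applying those exclusions, we will draw high and intermediate gates and compare their forward and side scatter. A qPCR pilot will measure astrocyte, neuronal and endothelial markers in high-only, high-plus-intermediate and unsorted material, with yields recorded. If neither sort depletes the unwanted markers well, we will review the preparation and gates.

Both housing groups will be sorted by identical criteria. For every library, we will compare log2 transcripts per million for Aldh1l1, Slc1a2 and Aqp4 with Tubb3, Snap25 and Syt1, and with Pecam1 and Tie1. Traces may remain. We will test for exercise effects in the high-only libraries once both unwanted marker sets are confirmed to be low.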